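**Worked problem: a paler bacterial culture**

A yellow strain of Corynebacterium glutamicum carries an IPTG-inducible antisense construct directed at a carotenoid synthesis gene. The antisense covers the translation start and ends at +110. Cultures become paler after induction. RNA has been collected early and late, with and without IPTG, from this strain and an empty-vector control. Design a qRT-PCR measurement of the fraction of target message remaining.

Different parts of one transcript need not disappear together. RNA bound by antisense may be cut while the remainder persists, so a downstream amplicon can give a false negative. An amplicon wholly within the bound region also misleads, because it detects the construct.

The solution is to span the edge of that region. Pair a forward primer near +20 with a reverse primer near +180, a site absent from the antisense. Add secondary amplicons near +300 and in any later operon genes, plus a vector-to-insert assay for the antisense transcript.

Prepare random-primed cDNA after DNase treatment. For each amplicon and time, the fraction remaining is 2^(−ΔΔCt), where ΔΔCt is the induced target-minus-reference Ct less the uninduced value.

The spanning assay should ignore pure plasmid and show no IPTG response in control cells. Equal amounts of induced and uninduced RNA, pooled before reverse transcription, should yield their linear mean.

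Because the evidence is sparse and conflicting, test for local loss by comparing the spanning and downstream results. If neither declines despite antisense expression, examine protein or activity.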